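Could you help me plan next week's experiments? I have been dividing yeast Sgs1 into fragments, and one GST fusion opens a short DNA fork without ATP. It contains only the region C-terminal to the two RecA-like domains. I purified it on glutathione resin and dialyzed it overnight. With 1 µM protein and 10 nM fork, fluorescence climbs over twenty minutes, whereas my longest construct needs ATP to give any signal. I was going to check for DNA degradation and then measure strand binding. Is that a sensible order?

A reaction assembled without ATP can still contain nucleotide if the protein brings it along. This appears possible for truncated helicase motors even after overnight dialysis, though the evidence is sparse. With a motor fragment, I would compare A260/A280 across constructs, extend the dialysis and see whether a need for ATP returned. Your fragment lacks both RecA-like domains, which form the ATP site, so it has neither that pocket nor a motor to fuel. Go ahead in the order you proposed.

First, look for degradation. Incubate the fork with your fusion for the full twenty minutes and run it on a denaturing gel beside untreated DNA. Include GST alone, purified the same way. Shorter labeled products point to a nuclease, in which case you should add an ion-exchange or size-exclusion step and repeat the test.

Second, establish that the strands really separate. Stop the reaction with SDS, EDTA and an unlabeled copy of the labeled strand, then treat it with proteinase K. Run a native gel with a heated fork as the product marker and a protein-free reaction as background. Check also whether the fusion changes the fluorescence of the labeled strand by itself.

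Third, measure binding to single-stranded and duplex DNA by anisotropy or gel shift in your assay buffer. A protein that favors single strands can capture them as the fork frays, without consuming energy.

Fourth, titrate the fusion in the opening assay. Passive melting should follow single-strand occupancy, weaken with a longer or more GC-rich duplex, and fall when you add unrelated single-stranded competitor.

Finally, cleave off the GST and repeat the titration, because GST dimerizes and can strengthen apparent binding.

If the strands remain full length and opening follows binding, report that the fragment destabilizes short forks by binding single-stranded DNA, and state the protein excess required.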